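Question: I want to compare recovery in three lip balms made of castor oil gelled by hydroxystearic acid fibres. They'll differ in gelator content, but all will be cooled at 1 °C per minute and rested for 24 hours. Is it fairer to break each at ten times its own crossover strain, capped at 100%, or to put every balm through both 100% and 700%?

Best answer: Thermal history is the standard complaint about such comparisons, and yours is matched. Your first option, though, uses the point where flow starts as a yardstick for damage. Yielding and destruction are separate events. Well beyond yield, much of a network probably persists and can link up again, and the lasting harm comes when its strands are extensively broken.

A swipe across the lips shears those acid fibres far more than your capped test would. You would risk flattering the balms, and possibly ranking them after unequal treatment. I don't know that your gelator behaves this way, but its fibrous structure is reason to find out.

Use the two fixed strains. A fibrillar gel can be flowing at about forty times its crossover and still mend almost perfectly, then barely mend after several hundred percent, so neither a tenfold margin nor G″ exceeding G′ guarantees a broken network. Give separate fresh samples 10 minutes at 100% or 700%, then 50 minutes at the same linear probe strain, and repeat for three cycles. Inspect the rim for fracture, report both results against the starting modulus, and weight your choice towards the higher strain.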